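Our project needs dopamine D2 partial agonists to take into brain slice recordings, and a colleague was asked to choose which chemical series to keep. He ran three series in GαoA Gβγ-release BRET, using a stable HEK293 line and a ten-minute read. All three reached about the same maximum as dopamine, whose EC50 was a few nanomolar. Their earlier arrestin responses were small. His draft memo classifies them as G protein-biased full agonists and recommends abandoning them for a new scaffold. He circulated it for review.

The memo could discard exactly the compounds we need. D2 can couple to GαoA so efficiently that very weak agonists saturate the sensor, including ones that appear inactive in cAMP. Under those conditions, we should expect useful partial agonists to reach 95-100% of dopamine. Keep all three series until the following work is done.

1. Establish the amplification. Compare dopamine's EC50 at GαoA, at Gαi1 and in GRK2 recruitment. Potency tens of times greater at GαoA than in recruitment suggests a large reserve. Run aripiprazole too, because if it reaches dopamine's maximum, these plateaus cannot rank efficacy. Reports from other laboratories are mixed, so our line needs its own check.

2. Collect complete curves up to about 10 µM, with freely fitted maxima. Weak agonists should shift less in potency between assays than dopamine.

3. Choose the series using Gαi1 or arrestin maxima, which are less amplified. The small arrestin responses already hint at low efficacy. Match read times so that binding kinetics do not masquerade as bias, and hold GRK2 levels steady because they affect arrestin recruitment.

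4. Fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists.

5. Subtract dopamine's log(τ/KA) from each compound's within each pathway. Retain the word "biased" only where these differences vary significantly between pathways, and check whether the finding holds with Gαi1 as well as GαoA. Where arrestin recruitment is undetectable, leave bias unquantified.

The revised memo should also explain that a compound with a full curve in this line may act partially in native tissue. Dopamine and aripiprazole should therefore accompany the chosen series into the slice experiments.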